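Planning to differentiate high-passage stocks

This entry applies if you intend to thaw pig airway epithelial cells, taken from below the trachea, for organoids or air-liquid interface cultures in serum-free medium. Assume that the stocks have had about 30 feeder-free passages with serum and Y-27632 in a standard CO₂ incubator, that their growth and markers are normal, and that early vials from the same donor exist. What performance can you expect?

Such stocks can form monolayers that disintegrate within about two weeks at air-liquid interface, and organoids that also fall apart. Healthy appearance does not exclude this. The defect carries over from expansion at ambient oxygen, by an unknown mechanism, and differentiating in low oxygen or with Y-27632 does not correct it.

Test before you use or discard the stocks. Differentiate late and early vials together at ambient oxygen, each with and without 10 µM Y-27632, and monitor detachment and resistance for 21 days.

- If the late cells hold and produce cilia and mucins, keep your method.
- If both passages fail, troubleshoot the differentiation procedure.
- If only the late cells fail, go back to early stocks.

Ambient-grown cells are fine at around passage 2, but no upper limit is established. If you must replace failed stocks and still need long expansion, grow a new isolate at 2% O₂ from the outset and differentiate at ambient oxygen, with 10 µM Y-27632 at both stages. Without a tri-gas incubator, bank early and work at low passage.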